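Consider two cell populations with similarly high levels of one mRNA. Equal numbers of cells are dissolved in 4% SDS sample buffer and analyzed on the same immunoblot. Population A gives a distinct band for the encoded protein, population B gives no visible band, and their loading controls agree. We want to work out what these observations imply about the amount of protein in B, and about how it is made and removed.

At steady state, protein per cell is P = s/k, where s is the synthesis rate and k is the rate constant for loss. The blot sees only the recovered fraction, r. In the linear range, N cell equivalents give a signal

S = cNr(s/k),

where c describes transfer and detection. A band is visible only above a threshold T, so B's empty lane means

P < T/(cNr).

The usual reading sets r to 1 and blames s or k. Yet 4% SDS does not guarantee full recovery, and the loading control checks N without checking the target's r. Inhibitors cannot reliably settle the matter either, since two different signals below T look identical.

We therefore begin by varying extraction while holding everything else fixed.

1. To fix P, wash each growing culture twice in cold PBS and split it into equal pellets, keeping A as the positive control.
2. To probe r, prepare 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol, **with and without 300 mM NaCl**. Give one pellet each version, at about 50 µL per million cells, then sonicate and heat alike.
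3. To fix N and c, run equal cell equivalents on one membrane. Integrate whole, unsaturated bands and normalize for loading.

Within a pair, the other terms cancel:

S(salt)/S(standard) = r(salt)/r(standard).

A band seen only with salt gives no numerical ratio, but once repeated and confirmed by knockdown, it establishes P > 0. No typical gain is known, because the supporting evidence is qualitative and covers one protein.

If salt helps, use it throughout, and test for remaining losses by varying its concentration and re-extracting any residue. If it does not, keep the standard buffer and describe B as undetectable under these conditions.

Once S is measurable, and if it is still low, examine k by cycloheximide chase and proteasome inhibition, using the better buffer, viable cells and a short-lived control such as MYC. Low P with slow loss and no accumulation indirectly supports low s.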